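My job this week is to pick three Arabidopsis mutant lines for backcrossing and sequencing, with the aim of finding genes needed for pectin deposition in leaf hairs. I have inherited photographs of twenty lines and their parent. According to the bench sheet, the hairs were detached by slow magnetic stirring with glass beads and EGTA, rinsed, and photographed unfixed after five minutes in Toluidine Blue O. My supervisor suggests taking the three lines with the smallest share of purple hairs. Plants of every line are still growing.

What would put a line at the bottom of this ranking? It might lack pectin, but it might simply survive stirring well. Vortexed trichomes mostly colour within five minutes, whereas stirred ones mostly remain pale that early and are pink-purple after an hour. The likely, though unproven, reason is that injury lets the dye in. I could spend months mapping resistance to breakage.

Rescoring the photographs will not rescue them. Keeping only coloured cells or snapped bases would probably select for damage again. I need fresh preparations stained for about an hour before I choose anything.

First I will harvest the parent and all the mutants, using one stirring speed, about 300 rpm, and one duration. For each stain, 20 µL of rinsed trichomes goes into a capped tube with 20 µL of 0.02% (w/v) dye in water, making 0.01%. The tubes stay in the dark at room temperature.

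My working time is 60 minutes, but the support for it is only qualitative, and mutants could differ in uptake. So I will begin with the parent and a few of the palest and darkest lines, looking at 5, 30, 60 and 120 minutes. A vortexed sample will serve as the positive dye control. The whole panel then gets a single time at which the stained fraction has stopped rising in all those lines.

Next I will make aqueous mounts and tally whole trichomes under brightfield as pink-purple, blue-green, mixed or faint/unstained, ignoring stuck-on debris. Speckled pink-purple counts as acidic pectin too. Each proportion is the category count divided by every trichome examined.

Where many cells remain faint, I will extend the incubation before calling the line deficient. I will also test the shortlist with Ruthenium Red, whose staining does not visibly depend on how trichomes were released. Only lines that stay low with both dyes will go forward as pectin candidates.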